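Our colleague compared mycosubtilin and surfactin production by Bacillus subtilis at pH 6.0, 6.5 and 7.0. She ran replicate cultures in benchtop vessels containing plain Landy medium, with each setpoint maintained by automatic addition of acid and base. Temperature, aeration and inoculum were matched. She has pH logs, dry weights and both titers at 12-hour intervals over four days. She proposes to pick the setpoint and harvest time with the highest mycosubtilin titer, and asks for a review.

Plot the titers against time for each setpoint and choose the best combination, just as she proposes. Check that its lead exceeds the scatter among replicates and that the logs show the setpoints were held.

A pH ranking can mislead when flasks are buffered with MES at the acidic end and MOPS elsewhere. MES at 100 mM can suppress lipopeptide production, so a buffer effect passes for a pH effect. Such flask screens are better run in MOPS alone. Her vessels, however, were titrated automatically and contained neither compound. That source of bias is absent, and there is no reason to add MOPS or arrange a buffer comparison. If pH 6.0 performs poorly, she can read that as the response of this strain under her operating conditions.

Her four-day series also allows her to see late surfactin accumulation or a fall in mycosubtilin after its peak. She can report product per gram of dry biomass per hour and the product ratio alongside the winning titer. The analysis should go ahead as planned.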